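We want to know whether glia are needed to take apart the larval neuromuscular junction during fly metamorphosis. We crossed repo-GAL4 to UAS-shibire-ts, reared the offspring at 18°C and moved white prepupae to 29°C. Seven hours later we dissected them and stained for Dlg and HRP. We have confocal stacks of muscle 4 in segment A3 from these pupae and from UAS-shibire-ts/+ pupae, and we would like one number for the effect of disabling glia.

Start with the ways a junction can come to be scored as arrested. It may be naturally slow, it may be affected by the UAS stock, it may be affected by the driver stock, or it may be held back by shibire expressed in glia. Only the last answers the question.

Let u, d and e be the arrested proportions in UAS-only, driver-only and experimental pupae. The obvious comparison splits into two terms:

e − u = (e − d) + (d − u).

The second term involves no driven shibire, yet it can be the larger one. By itself, repo-GAL4 can leave half to two-thirds of junctions undismantled while UAS-only pupae look almost normal. Your two genotypes cannot separate the terms, so the procedure must supply d.

1. Cross driver to UAS-shibire-ts, driver to the background strain, and UAS-shibire-ts to that strain, all at once. Rear at 18°C and shift white prepupae to 29°C together.
2. At 7 h, score postsynaptic arrest as continuous Dlg around boutons without filopodia. Separately score presynaptic arrest as at least two distinct, linked boutons in HRP, since the baselines can differ.
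3. Either stock can contribute, so calculate excess arrest as e − max(d, u).
4. Junctions in one pupa are not independent, so obtain the confidence interval by resampling whole pupae.
5. The excess cannot exceed 1 − d, however many pupae you dissect. If d is large, backcross or change drivers.
6. Seek agreement from an independent glial driver with a low measured baseline, and check developmental landmarks for general delay.

Evidence on the size of d is limited and its cause is unknown, so use your own measurement. If it is near zero, the original comparison stands. A clear excess supports a glial contribution, but it is not the fraction of dismantling that glia perform.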